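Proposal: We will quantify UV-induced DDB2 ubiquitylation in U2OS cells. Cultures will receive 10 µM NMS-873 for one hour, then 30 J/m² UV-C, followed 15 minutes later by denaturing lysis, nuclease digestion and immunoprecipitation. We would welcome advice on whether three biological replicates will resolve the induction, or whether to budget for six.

Review: Loss of chains in the extract is the customary objection, but denaturing lysis takes care of deubiquitylases. My concern is that recycling stops an hour before the response begins. A sudden reaction that relies on reused material can falter if that material is stuck in earlier products. Here ubiquitin probably becomes tied up in existing conjugates, leaving little for DDB2. Six replicates might then give you a precise underestimate.

Pretreatment with a p97 inhibitor can strongly suppress induced ubiquitylation, as proteasome inhibition can, even while more DDB2 collects at lesions. Reports from other labs are mixed, so put a pilot ahead of the replicate budget. Compare vehicle, the one-hour pretreatment and addition at irradiation, each with and without UV. Divide ubiquitin signal by recovered DDB2, and normalize to unirradiated vehicle. Examine XPC ubiquitylation and free ubiquitin too, since a fall in both would support depletion. Late addition is untested, so keep it only if it beats vehicle. Otherwise, drop the drug and calculate replicate numbers from the variability without it.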